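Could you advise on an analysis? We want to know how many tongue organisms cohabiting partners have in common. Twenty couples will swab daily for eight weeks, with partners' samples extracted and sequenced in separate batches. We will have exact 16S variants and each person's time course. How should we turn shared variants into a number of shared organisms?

Cross-contamination between partners is the usual objection, and your separate batches answer it. I would think more about counting owners when you observe only labels, and one owner can hold several. Synchrony looks like a way to sort them, but different owners can be synchronised, and labels held together can vary if owners hold unequal numbers of each.

For you, two shared species that rise and fall together, perhaps because they occupy one niche, could be scored as one, understating sharing. Two gene copies whose ratio moves, perhaps with the mix of strains, could be scored as two, overstating it.

Don't let the ratio decide: constancy cannot show that variants occupy one cell, and autocorrelated drift cannot rule it out. Pick out correlated pairs within each person, classify both sequences, and search both against whole genomes of the assigned taxa and near relatives. Count a tight pair once if a genome holds both exactly at separate loci. Count it twice if each fits its own taxon well and the other's genomes badly. Where close variants have no genome in common, calculate each couple's sharing with the pair merged and again with it split.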